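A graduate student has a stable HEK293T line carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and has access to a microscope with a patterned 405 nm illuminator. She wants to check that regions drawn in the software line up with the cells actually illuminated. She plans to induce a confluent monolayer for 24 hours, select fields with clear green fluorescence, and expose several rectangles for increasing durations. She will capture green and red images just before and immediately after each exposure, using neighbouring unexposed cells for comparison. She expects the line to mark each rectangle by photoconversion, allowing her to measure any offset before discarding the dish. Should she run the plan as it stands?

Will the light leave a visible mark? PhoCl starts green. Violet light converts its chromophore and breaks the protein backbone. The red form is transient, because the fragments then separate and lose fluorescence. Would that defeat her? It could if she came back hours later. She is imaging immediately, though, and she records green as well. Even if the red is faint, the loss of green should show where the light landed.

Can the cells move the mark while she works? The fusion protein diffuses within each cell, so a partly illuminated cell may change throughout. That blurs the edge by about one cell. Can it spread to neighbours? It is far too large for gap junctions. Migration and new protein synthesis are too slow to matter between consecutive images. The blur should also be similar on opposite edges, so the centres of several rectangles should still reveal an offset.

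Does the released Cre matter? No. She isn't waiting for recombination, and she discards the dish. Leaky Cre activity and delayed light damage therefore have no bearing on the measurement.

Could expression be too weak or patchy? She chooses clearly green fields, and the image taken beforehand gives each cell its own baseline. Confluence helps by leaving few gaps along the edges. What about too little light, or scatter at long exposures? Her range of durations should include a usable one, and the unexposed neighbours show any bleaching from imaging. Even bleaching by the patterned beam would mark the right place.

Yes, she should run the plan as it stands. I am fairly confident that she will see rectangles of reduced green, probably with some brief red signal, and that these will show the alignment to about one cell width.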